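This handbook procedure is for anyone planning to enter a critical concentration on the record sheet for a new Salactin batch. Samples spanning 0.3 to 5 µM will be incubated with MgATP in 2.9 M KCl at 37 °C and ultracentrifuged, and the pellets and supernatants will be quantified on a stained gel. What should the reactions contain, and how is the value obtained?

1. Match the buffer to the readout. Right-angle scattering calls for 17.6% PEG 8000, because Salactin can give no optical signal without it. Here the readout is a pellet, which Salactin forms with ATP in ordinary high-salt buffer, so leave PEG out.
2. Exchange the batch into ATP-free buffer containing 2.9 M KCl, so that you control when nucleotide is supplied.
3. Measure the stock by BCA assay. Salactin contains no tryptophan, making absorbance at 280 nm a poor guide.
4. Place several dilutions on each side of 1 µM, since the threshold should lie near there.
5. Add 2.5 mM MgATP and hold at 37 °C for three hours to let polymer form.
6. Centrifuge for 30 minutes at 436,000 × g. Keep the rotor at 37 °C so that assembly conditions stay constant during separation.
7. Plot pelleted protein against total protein, because polymer accumulates only above the threshold. Enter the concentration where the pellet begins to grow as the batch's apparent critical concentration.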